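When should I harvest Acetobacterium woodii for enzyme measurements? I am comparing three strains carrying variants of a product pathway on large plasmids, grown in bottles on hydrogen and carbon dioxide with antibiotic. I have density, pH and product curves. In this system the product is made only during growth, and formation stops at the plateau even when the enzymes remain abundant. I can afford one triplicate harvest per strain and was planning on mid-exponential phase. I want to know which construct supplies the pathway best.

The usual approach is a mid-exponential harvest, and its flaw is that it misses later changes. When cultures keep producing as growth ends, strains that look alike early can diverge by stationary phase, and plasmid expression can fade despite selection. A single harvest is then better placed at the start of the plateau.

Your product, however, is made only during growth. Enzyme remaining afterward contributes nothing to the titer, so go ahead with mid-exponential sampling.

1. Use your existing curves to locate mid-exponential phase for each strain. Harvest by growth stage, since the strains may reach it at different times.

2. Grow three independent cultures per strain in the same kind of bottle used for those curves. Match antibiotic exposure and pH regime, and keep gas available throughout.

3. Take 15–50 mL from each culture, using the larger volumes for thinner cultures. Chill the samples, pellet at 4,000 × g for 10 minutes at 4 °C, and store the pellets at −80 °C. Keep the supernatants for product analysis, and leave enough culture, or parallel bottles, to obtain final titers.

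4. Quantify each pathway enzyme against peptide standards, as nanograms per microgram of soluble protein. Sum the values for each operon and for the whole pathway. Look at both, because a respectable total can conceal one poorly expressed operon.

5. Measure a native carbon-fixation enzyme alongside them as a benchmark, without assuming that it is constant between strains.

6. Rank the strains and compare that order with final titers. If they disagree, choose by titer, since more enzyme does not guarantee more product. Where expression is low, test for plasmid loss or deletions.

If you eventually move the pathway into the chromosome for production, repeat the comparison after integration, because the plasmid ranking may not carry over.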